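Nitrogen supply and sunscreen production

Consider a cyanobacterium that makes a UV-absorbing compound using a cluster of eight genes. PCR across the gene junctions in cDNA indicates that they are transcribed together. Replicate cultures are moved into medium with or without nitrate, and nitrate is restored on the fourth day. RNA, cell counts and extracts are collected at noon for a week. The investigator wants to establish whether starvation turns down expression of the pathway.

Assay all eight genes. Junction products show that some transcripts span neighboring genes, but internal promoters, early termination and uneven decay could still separate their responses. A synthesis transcript may decline while a transporter transcript accumulates, so one marker can give the wrong direction, and an average can conceal both changes.

List each gene's role and place an amplicon within it. Subtract the mean reference Cq from each target Cq to obtain ΔCq. At efficiencies near 100%, control ΔCq minus starved ΔCq gives the log2 fold change. Graph this by gene and day, with confidence intervals, alongside compound per cell and a stress indicator such as bleaching. Physiology may lag by about a day.

Next, model ΔCq against gene, treatment, day and their interactions, with random effects for culture and RNA sample. Interactions containing both gene and treatment indicate disagreement, which calls for gene-by-gene reporting. Conclude that there is no effect only if every interval excludes a meaningful change.

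Evidence for such divergence is limited and its frequency is unknown, so verify surprises with a second amplicon.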